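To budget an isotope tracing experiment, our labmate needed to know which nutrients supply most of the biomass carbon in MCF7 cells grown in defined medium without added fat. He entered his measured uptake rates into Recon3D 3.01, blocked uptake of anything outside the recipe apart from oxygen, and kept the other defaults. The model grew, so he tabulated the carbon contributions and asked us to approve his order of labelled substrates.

This table risks understating the carbon that glucose and glutamine contribute to membranes, and so misdirecting the order. Restricting exchanges leaves an internal triglyceride sink free to run as a source. That source also conceals a defect: the model cannot synthesise Rtotal, Rtotal2 or Rtotal3, the generic chains its phospholipids use. Simply removing it will stop growth altogether.

We recommend redoing the calculation as follows.

1. Close sinks and demands too, leaving secretion at its defaults.
2. Join real chains to generic ones in the cytosol with stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA.
3. Link the forms through Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA.
4. Demonstrate production of every donor using temporary demands, minding that the octadecadienoyl isomer cannot rely on linoleate. Then demonstrate phospholipid synthesis and growth.
5. Block all uptake and make sure the network generates neither carbon nor ATP.

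He should choose tracers from the recalculated table. Its lipid entries rest on assumed equal donor shares, so they remain predictions for the labelling experiment to test.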